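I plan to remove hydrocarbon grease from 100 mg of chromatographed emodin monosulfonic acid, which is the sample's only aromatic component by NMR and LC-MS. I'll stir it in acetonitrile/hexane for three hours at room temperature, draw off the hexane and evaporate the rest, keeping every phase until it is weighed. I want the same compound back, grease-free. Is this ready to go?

Most people would fear losing product to the wrong layer, but you are keeping them all. The subtler issue is the hours of standing, during which a sample with something left to react can change identity. Mouse blood on ice can trade most of its arginine for ornithine, probably through continuing enzyme activity.

Crude sulfonated emodin does change under your conditions: its di- and trisulfonated components become one monosulfonic acid in about three hours, presumably through residual acid and water. But that shift requires molecules with extra sulfonic acid groups, and your sample has none. You already hold the compound that survives this treatment. Go ahead with the wash, evaporate and weigh as you intended.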